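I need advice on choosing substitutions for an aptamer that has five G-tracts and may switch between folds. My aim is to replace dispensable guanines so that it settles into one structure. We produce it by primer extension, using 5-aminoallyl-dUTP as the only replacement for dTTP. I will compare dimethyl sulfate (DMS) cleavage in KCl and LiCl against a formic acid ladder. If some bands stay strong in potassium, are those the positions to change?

Some of those bands may not be guanines at all. Enzymatically made aptamers are cut at 5-aminoallyl-dU in both formic acid/piperidine and DMS/piperidine, giving the two-lane signature you would normally trust for G. Reading them as thymine gaps could make you pick a nonexistent exposed guanine, or shift your numbering so that you replace one the core needs.

Fix the assignments before designing anything. Annotate the sequence with each modified residue, and generate the ladder from the modified aptamer. Read that ladder as A, G and aminoallyl-dU, and the DMS lanes as G and aminoallyl-dU, using the sequence to separate them. A band at every modified site isn't assured, so don't stretch the numbering to supply one.

Next, compare 50 mM KCl with 50 mM LiCl at the confirmed guanines, leaving the aminoallyl-dU bands out of the scoring. Keep the potassium-protected tracts intact in your first designs. Draw your substitution candidates from real guanines that remain reactive, and test those variants for folding and binding.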